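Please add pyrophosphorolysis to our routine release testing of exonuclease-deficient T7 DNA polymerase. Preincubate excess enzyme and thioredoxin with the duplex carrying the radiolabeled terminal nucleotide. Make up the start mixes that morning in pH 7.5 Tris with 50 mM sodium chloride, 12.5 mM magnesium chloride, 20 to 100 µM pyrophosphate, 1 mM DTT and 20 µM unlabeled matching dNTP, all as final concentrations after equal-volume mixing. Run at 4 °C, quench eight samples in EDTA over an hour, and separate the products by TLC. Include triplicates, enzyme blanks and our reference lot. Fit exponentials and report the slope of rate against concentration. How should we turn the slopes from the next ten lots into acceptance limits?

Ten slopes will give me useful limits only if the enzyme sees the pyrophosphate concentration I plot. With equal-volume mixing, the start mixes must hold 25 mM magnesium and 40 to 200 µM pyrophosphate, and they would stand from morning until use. Those two salts can precipitate together, so I should compare the amounts before changing anything. Limited experimental evidence, rather than calculation, places the trouble at roughly 5 mM pyrophosphate. I have at most 0.2 mM in the mix and 0.1 mM in the reaction, which could tie up only a percent or two of the magnesium. Premixing and sampling for an hour are therefore fine, and a straight rate plot for the reference will confirm this at no extra cost.

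I'll run the assay as specified and express each lot's slope as a ratio to the reference run that day. Triplicates tell me about repeatability, but the limits must also allow for variation between runs and lots, so each lot contributes one log ratio. From ten otherwise acceptable lots, I'll take the mean plus or minus 3.4 standard deviations, roughly a 99% prediction interval, and convert back to ratios. Ten lots estimate the spread only loosely, so those limits will be provisional.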